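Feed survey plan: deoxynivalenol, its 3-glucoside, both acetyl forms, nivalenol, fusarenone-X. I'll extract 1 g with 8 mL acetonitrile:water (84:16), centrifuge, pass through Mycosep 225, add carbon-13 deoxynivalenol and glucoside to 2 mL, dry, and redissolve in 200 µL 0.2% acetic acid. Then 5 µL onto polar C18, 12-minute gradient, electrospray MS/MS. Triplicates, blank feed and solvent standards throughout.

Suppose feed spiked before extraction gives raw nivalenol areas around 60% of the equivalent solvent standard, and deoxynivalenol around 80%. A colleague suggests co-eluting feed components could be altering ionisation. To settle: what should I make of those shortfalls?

A raw area from feed spiked before extraction reflects the fraction recovered multiplied by the relative ionisation response. A value of 60% could therefore mean 40% suppression, 40% physical loss, or a little over 20% of each.

Suppression is credible at this size. The final solution represents 1.25 g of feed per millilitre, or about 6 mg per injection, and nivalenol elutes early, near polar material that survives clean-up. Blank feed would not reveal this, because suppressing compounds need not produce a peak in the monitored transitions.

However, a survey could still read low with clean blanks, tight triplicates and well-behaved internal standards. The labels are added after extraction and Mycosep treatment, so they cannot see losses in either step. The column's adsorbents can retain the more polar trichothecenes. Deoxynivalenol generally passes well, but nivalenol could plausibly lose a few tens of percent, and the glucoside could lose much more. Its label would correct ionisation while leaving that loss untouched. Labelled deoxynivalenol also cannot reliably correct suppression of nivalenol, which elutes at a different time.

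Separating the causes requires blank feed spiked before extraction, blank extract spiked at reconstitution, and an equivalent solvent standard. The first divided by the second gives recovery, and the second divided by the third gives the matrix effect. The existing labelled deoxynivalenol areas offer an early clue: about 80% of their solvent value would place that compound's shortfall after clean-up, most likely in ionisation.

The 60% and 80% figures should thus be read as overall process efficiencies. Suppression probably contributes to both, with additional physical loss likely for nivalenol, but the split needs that test. Before the survey, the labels should be added before extraction, or at least before clean-up, and glucoside recovery should be checked, with a different clean-up if it is poor. Nivalenol and the other analytes without their own labels need matched isotopic standards or calibrants carried through the whole procedure in feed.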